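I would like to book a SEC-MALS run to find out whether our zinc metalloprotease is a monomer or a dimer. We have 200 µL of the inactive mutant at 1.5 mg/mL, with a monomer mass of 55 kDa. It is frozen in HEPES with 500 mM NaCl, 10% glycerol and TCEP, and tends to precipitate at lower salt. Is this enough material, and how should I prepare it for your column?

Yes, your 300 µg is enough. A 100 µL injection should give a good signal and easily distinguish 55 from 110 kDa. I would use a Superdex 200 Increase 10/300 or equivalent and keep your 500 mM NaCl, which is fine for MALS.

1. Prepare 1 L of your HEPES buffer with 500 mM NaCl and 0.5 mM fresh TCEP, filtered at 0.1 µm and degassed. Leave out EDTA, which strips zinc. Omit glycerol if the protein tolerates it, or use 5% for a steadier baseline than 10%.
2. Send the buffer a day ahead so we can equilibrate overnight and run a BSA standard in it.
3. Thaw the protein on the day and spin at about 16,000 g for 10 minutes at 4°C. There is no need to dialyse or concentrate.
4. Recheck the A280, and bring the extinction coefficient and details of any tags or glycosylation.

I would inject 100 µL neat, then a threefold dilution, since a lower mass on dilution suggests a monomer and dimer in equilibrium. Your 27 µM sample will dilute roughly tenfold on the column, and high salt can weaken some interfaces, so a monomer result would not exclude a weak dimer. If that matters, sedimentation velocity is the best follow-up, so save the remainder.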